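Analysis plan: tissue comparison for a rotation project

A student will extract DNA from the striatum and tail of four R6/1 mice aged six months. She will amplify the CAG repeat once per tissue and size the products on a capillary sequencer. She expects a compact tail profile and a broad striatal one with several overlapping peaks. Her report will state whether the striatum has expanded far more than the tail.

The claim to be made concerns a large, qualitative difference between whole distributions. No individual striatal peak will be given a size or compared between mice.

That determines how much replication is needed. Local peaks in expanded R6/1 striatum vary somewhat in height and position from one PCR to another, even with generous template, while the overall pattern holds. A project reporting those peaks animal by animal would first need six to eight independent reactions from one extract to measure their scatter. Here, modest movement of the peaks cannot make a broad, expanded profile resemble a compact one, so the ordinary design is adequate.

The work will proceed as follows.

1. Extract both tissues by the same procedure, quantify the DNA, and use equal amounts in all reactions.

2. Set up one PCR per extract from a common master mix, with the same cycling conditions throughout. Include a control without template.

3. Run every product with an internal size standard covering the expected range. Repeat a sample if amplification fails, the signal saturates or the standard is miscalled.

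4. Locate the main allele in each tail trace and use it as that mouse's reference length.

5. Overlay each striatal trace on its matching tail trace, with a shared size axis and each scaled to its tallest peak.

6. Look for a substantial share of striatal signal extending well beyond the upper edge of the tail profile. Signal just below the main allele includes PCR stutter and does not count as expansion.

7. Show all four overlays and state in how many mice the contrast is present. Describe the striatal signal as a whole, by its breadth and its displacement toward longer repeats.

Extra amplifications would refine details on which this conclusion does not depend. The student will go ahead with eight sample reactions, one for each tissue of each mouse.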